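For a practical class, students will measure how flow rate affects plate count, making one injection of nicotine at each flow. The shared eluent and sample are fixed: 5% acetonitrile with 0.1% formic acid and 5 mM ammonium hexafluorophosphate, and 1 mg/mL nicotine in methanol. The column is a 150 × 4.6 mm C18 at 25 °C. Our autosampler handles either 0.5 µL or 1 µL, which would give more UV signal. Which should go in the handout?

Best answer: You are putting strong solvent into a system whose grip on the analyte comes from a small amount of dissolved salt. Such systems can have far less tolerance for the sample solvent than rules of thumb allow. Possibly the plug unsettles the local ion balance, but no one knows for sure.

Your students will calculate plates from peak width and attribute every difference to flow. If the methanol injection also changes the width, their curves will mix the two effects, and with one run per point they cannot separate them. They could easily pick a false optimum.

Put 0.5 µL in the handout. Both volumes are below 0.1% of the void volume, yet at 5 mM hexafluorophosphate, 1 µL of methanolic nicotine can yield malformed peaks that vary from one injection to the next. Halving it avoids this, which is a fact about this system and not a general rule, and half a microgram gives ample signal. Before the class, superimpose six runs at one flow to confirm that the shape holds on your brand of column. If you later get to change the shared solutions, use 20 mM salt and prepare the nicotine in mobile phase.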